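Does finding a pathway's genes prove that the pathway is there? In stool from people with short bowel syndrome, several bile acid conversion genes turn up although their products are nearly absent. Other bacteria probably contribute similar genes. Evidence that persuades in an ordinary setting can have other sources in a disturbed one.

**Exercise**

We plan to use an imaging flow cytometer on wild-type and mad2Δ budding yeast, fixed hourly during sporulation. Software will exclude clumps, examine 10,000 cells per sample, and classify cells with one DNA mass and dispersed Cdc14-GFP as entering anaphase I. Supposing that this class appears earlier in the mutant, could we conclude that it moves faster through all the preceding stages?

**Solution**

No. The class rests on a signature borrowed from normal cells, and any other state bearing it will be counted too. Dispersed Cdc14 has a second source, as the misleading genes probably do. In live imaging, mad2Δ and mad1Δ cells, unlike mad3Δ, often release it before kinetochores split at metaphase I, for unknown reasons. Such cells also have one DNA mass, so we should suspect the cytometer of calling anaphase early.

Check by adding a red kinetochore label and looking for unsplit clusters within the class. For timing, film Rec8-GFP cells and score anaphase I by abrupt loss of bulk Rec8. Measure kinetochore reclustering to splitting separately from splitting to Rec8 loss, because mad2Δ lengthens the first interval while shortening the second.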